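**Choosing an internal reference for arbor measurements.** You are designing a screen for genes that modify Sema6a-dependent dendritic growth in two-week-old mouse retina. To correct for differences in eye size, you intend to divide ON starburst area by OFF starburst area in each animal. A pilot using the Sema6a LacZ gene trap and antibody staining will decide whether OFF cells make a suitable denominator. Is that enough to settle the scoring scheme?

**Problem.** The pilot can approve a denominator that itself depends on Sema6A. OFF arbors appear unaffected in the trap, and staining can overlook their protein, but they lose nearly half their area after germline deletion. A modifier that shrinks both populations proportionally would vanish from your ratio.

**Cause.** Leftover activity from the trapped allele is the leading explanation, with strain, age and sampling differences still possible.

**Fix.**

1. Judge any proposed reference population in a germline deletion. Verify protein loss on a western blot with a validated antibody and a positive control.
2. If the screen will use the trap, measure it alongside the deletion and wild types, keeping background, age and labeling the same. Move to the deletion if its defects are stronger.
3. Before calling reference cells negative, image through the soma to its dendritic side, and consult tagged protein or single-cell RNA data across development.

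Drop the ON/OFF ratio. Score each population against littermate controls, and measure eye size separately.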